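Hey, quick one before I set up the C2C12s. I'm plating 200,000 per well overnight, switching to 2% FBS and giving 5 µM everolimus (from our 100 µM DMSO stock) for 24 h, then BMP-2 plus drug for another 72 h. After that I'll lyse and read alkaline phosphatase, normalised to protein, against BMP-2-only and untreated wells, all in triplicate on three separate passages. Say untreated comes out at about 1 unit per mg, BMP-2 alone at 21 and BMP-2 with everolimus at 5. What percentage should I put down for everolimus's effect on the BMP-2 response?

Let's do the arithmetic first. BMP-2 adds 21 minus 1, or 20 units per mg, and with everolimus it adds 5 minus 1, or 4. That leaves 20% of the induced response, an apparent inhibition of 80%.

Before we credit that to the drug, let's look at what else goes into those wells. Getting 5 µM from a 100 µM stock is a 1 in 20 dilution, so the medium will be 5% DMSO, roughly 0.7 M. We'd normally keep it near 0.1%, and at most about 0.5%. These cells get fifty times the usual level for 96 hours in low serum, while the BMP-2-only and untreated wells, as described, get none.

Could that account for a drop this large? It easily could. Around 1 to 2% DMSO can already alter myoblast growth and differentiation, and four days at 5% is likely to cause growth arrest and substantial cell loss. Normalising to protein corrects for having fewer cells, but not for stressed survivors being unable to induce alkaline phosphatase. Everolimus may well reduce the response through mTORC1, but this comparison can't separate its share from the solvent's, and three passages would just repeat the confound. Adding a 5% DMSO control would expose the damage, though we'd still be testing the drug in sick cells.

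So we shouldn't put down any percentage for everolimus from this design, because the 80% would describe everolimus plus 5% DMSO. Before plating, let's make a 5 mM stock and dilute it 1 in 1,000, with 0.1% DMSO in every group. If the question is simply mTORC1 inhibition, the existing stock at 1 in 1,000 gives 100 nM, which is normally ample. We'd also add everolimus-only wells and check viability. Inhibition is then 100 × (1 − the BMP-2 increment with drug ÷ the BMP-2 increment with vehicle), calculated for each passage.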